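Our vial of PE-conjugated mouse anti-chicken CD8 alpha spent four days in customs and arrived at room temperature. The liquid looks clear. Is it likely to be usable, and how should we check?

Yes, it's very likely fine. PE conjugates generally tolerate several days at room temperature, especially in the dark with azide. Freezing, strong light and prolonged heat are the bigger risks. Clear liquid is reassuring, but one staining run will settle it.

Store it at 2 to 8°C in the dark, then check it as follows:

1. Spin the vial briefly and prepare fresh chicken splenocytes or blood mononuclear cells, using about 500,000 per 100 µl test.

2. Stain with twice the recommended amount and four or five doubling dilutions for 30 minutes on ice. Include a viability dye, an unstained control and, ideally, anti-CD3.

3. Look for a distinct, bright CD8 alpha population among the CD3-positive cells. Some dimmer cells are normal, and percentages vary between birds, so judge mainly by separation.

4. If you have an older working vial, run it on the same cells and compare stain index and percentage positive. Modest brightness differences between lots are normal.

If separation is good, use it at the best dilution. If it's weak, try capture beads that bind mouse antibody: dim beads suggest damaged PE, while bright beads point to antigen binding or the cells. Email the supplier now with the tracking record, so a replacement is easier to claim if it fails.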